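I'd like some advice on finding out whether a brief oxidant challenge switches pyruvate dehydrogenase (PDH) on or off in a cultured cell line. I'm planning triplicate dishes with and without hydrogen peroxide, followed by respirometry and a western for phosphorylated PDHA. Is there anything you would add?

Add an activity assay on the dishes you blot. Track pyruvate-dependent NADH generation in lysed mitochondria, with 0.2 mM GNE-140 to exclude lactate dehydrogenase. Both your readouts can falsely signal activation: in HEK293T cells, peroxide reduces inhibitory phosphorylation and boosts respiration, yet inhibits PDH through cysteine oxidation on its DLAT subunit. Experience differs among labs, so test your line. Trust the western for direction if it moves against activity. If activity is down and phosphorylation is down or unchanged, present the activity and look for oxidized DLAT.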